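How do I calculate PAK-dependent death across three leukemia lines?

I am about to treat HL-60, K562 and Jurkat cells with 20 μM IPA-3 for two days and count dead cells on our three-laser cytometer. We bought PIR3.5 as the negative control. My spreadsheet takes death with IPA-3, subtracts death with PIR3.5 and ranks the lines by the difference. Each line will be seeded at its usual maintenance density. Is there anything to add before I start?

Drop the subtraction, and first test PIR3.5 against vehicle separately in every line. Run both compounds at 5, 10 and 20 μM for the full two days, at one fixed density.

Subtraction assumes that the isomers have equal side effects. In HL-60 at 20 μM, expect PIR3.5 to kill most cells and IPA-3 only about a third, which would give you negative "PAK-dependent death". The evidence comes from one laboratory and the cause is unknown, so your own pilot matters.

Where PIR3.5 resembles vehicle, keep it as evidence against shared redox toxicity. Where it kills substantially, report that and set the comparison aside. Its failure does not tell you whether IPA-3 acts on or off target. In either case, attributing death to PAK requires an unrelated inhibitor or depletion that suppresses activity comparably and also kills.

Before ranking, check exposure, since a resistant line may just accumulate less drug. Read unstained cells after one hour at 405 nm excitation and 450 nm emission, and compare (treated mean fluorescence − untreated mean fluorescence) / diameter³.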